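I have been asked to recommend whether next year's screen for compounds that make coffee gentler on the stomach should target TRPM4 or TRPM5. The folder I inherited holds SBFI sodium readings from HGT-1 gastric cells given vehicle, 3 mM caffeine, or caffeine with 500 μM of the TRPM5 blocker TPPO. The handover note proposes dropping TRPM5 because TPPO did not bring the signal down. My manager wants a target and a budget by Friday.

I can't drop TRPM5 on these plates. In HGT-1 cells, that much TPPO raises the SBFI signal by itself about as much as the caffeine does, so the pair gives roughly double the response. Yet silencing TRPM5 removes most of caffeine's effect. We could be discarding a good target.

Would another drug settle it? Nicotine lowers resting sodium, while the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum and won't fully wash out. I need knockdown, so this is the work I will cost.

1. I will silence each channel separately, include mock and non-targeting controls, and look for about 40–70% less transcript by qPCR.
2. Every group will get vehicle and caffeine. The rise is only around 4%, so I need six wells per condition in at least four independent experiments.
3. I will read the 340/380 nm excitation ratio, R, at 500 nm emission every five minutes, comparing at 30 minutes.
4. Each response will be R(caffeine)/R(vehicle) − 1, and inhibition will be 1 − response(knockdown)/response(control). A reproducible reduction keeps that channel on our shortlist.
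5. I will check that sodium-free buffer abolishes the rise and that histamine produces none. For sodium amounts I will request elemental mass spectrometry, since fluorescence percentages aren't concentration changes.
6. If we want TPPO as a reference compound, I will titrate it alone, seeking a dose that leaves baseline steady. I don't know that one exists. I will then run all four conditions, comparing combination minus TPPO with caffeine minus vehicle. An effect surviving knockdown would suggest another target. Without a clean dose, subtraction may still hide inhibition, so TPPO goes.
7. I will measure proton secretion separately, because losing most of the sodium response may cut secretion by only a tenth to a third.

On Friday I will recommend keeping both candidates and funding this work before the screen.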